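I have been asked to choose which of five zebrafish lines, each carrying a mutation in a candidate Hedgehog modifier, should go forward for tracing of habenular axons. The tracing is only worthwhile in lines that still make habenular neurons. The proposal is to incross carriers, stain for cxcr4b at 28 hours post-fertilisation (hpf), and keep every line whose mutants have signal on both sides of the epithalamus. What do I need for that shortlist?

The shortlist depends on whether a line without habenulae would fail this test, and it might well pass. At 28 hpf, cxcr4b marks a patch on either side of the midline, probably pineal projection neurons. Even wild types have at most a few recognisably habenular cells, on the left. The patches remain in smoothened b641 mutants, while another smoothened allele, hi229, leaves nearly all embryos without habenular signal at 36 hpf. I don't know how our five lines behave, but I could end up blaming axon guidance for a tract whose neurons are missing.

So I will move fixation to 36 hpf and grade the lateral habenular domains as normal, reduced or absent, leaving the pineal out. Siblings must be matched by stage, since a slow embryo can look deficient. I will raise part of each clutch to 48 hpf for brn3a, which marks habenular neurons. Eye cxcr4b and tectal brn3a will tell me that the stains worked.

A line goes forward for tracing once I have seen habenular brn3a in its mutants.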